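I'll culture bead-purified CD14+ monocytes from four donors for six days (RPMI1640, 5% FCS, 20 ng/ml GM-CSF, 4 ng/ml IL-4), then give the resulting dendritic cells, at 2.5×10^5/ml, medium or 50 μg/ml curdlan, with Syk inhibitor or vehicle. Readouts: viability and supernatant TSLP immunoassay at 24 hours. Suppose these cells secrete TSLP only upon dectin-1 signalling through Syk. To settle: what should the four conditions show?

Let's draw the chain first. Six days in GM-CSF and IL-4 give us immature monocyte-derived dendritic cells that express dectin-1. Curdlan, a particulate β-1,3-glucan, clusters that receptor and recruits Syk. Under our supposition, this is the only route to TSLP secretion, so we need both the ligand and an active kinase.

Could the culture itself have given these cells an ability that dendritic cells formed in the body lack? It could shape their responsiveness, and that would matter if we extended the claim to tissue cells. But all four conditions share the same differentiation, and our question concerns these cultured cells. To change the pattern, differentiation would have to trigger secretion without curdlan, and neither cytokine is a dectin-1 ligand. We can set that aside.

Could the inhibitor lower TSLP simply by killing cells? To explain a fall to background, it would have to disable most of them early. That is unlikely at a suitably titrated dose, and our viability readout would reveal death on that scale. A drop of a few percentage points could not account for losing nearly all the signal.

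So we expect one positive condition out of four. Medium with vehicle should give TSLP at background, probably below detection, and medium with inhibitor should look the same. Curdlan with vehicle should give a clear rise at 24 hours. Curdlan with inhibitor, added roughly 30 to 60 minutes before stimulation, should fall to or near background, with any remainder reflecting incomplete inhibition. Viability should be broadly similar throughout, and the four donors should agree in direction even if their amounts differ. That pattern would support curdlan-induced, Syk-dependent TSLP secretion, just as the dectin-1 model predicts.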